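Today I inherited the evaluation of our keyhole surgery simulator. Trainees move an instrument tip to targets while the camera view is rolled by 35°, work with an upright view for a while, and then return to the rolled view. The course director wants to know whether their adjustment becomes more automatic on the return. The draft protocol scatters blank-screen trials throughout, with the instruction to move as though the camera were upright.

Returning trainees will remember where to aim almost immediately. If they sometimes keep doing so on blank screens, I will mistake recall for automatic adjustment. I need a measure that involves no switching.

I will collect an intended direction before each movement in both rolled blocks and subtract it from the actual direction. A closing run of straight-to-target movements without vision will back that up.

The upright interval matters too, because accurate feedback suppresses subsequent adaptation. I can only interpret a smaller second response against newcomers to the roll who have had just as much upright practice.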